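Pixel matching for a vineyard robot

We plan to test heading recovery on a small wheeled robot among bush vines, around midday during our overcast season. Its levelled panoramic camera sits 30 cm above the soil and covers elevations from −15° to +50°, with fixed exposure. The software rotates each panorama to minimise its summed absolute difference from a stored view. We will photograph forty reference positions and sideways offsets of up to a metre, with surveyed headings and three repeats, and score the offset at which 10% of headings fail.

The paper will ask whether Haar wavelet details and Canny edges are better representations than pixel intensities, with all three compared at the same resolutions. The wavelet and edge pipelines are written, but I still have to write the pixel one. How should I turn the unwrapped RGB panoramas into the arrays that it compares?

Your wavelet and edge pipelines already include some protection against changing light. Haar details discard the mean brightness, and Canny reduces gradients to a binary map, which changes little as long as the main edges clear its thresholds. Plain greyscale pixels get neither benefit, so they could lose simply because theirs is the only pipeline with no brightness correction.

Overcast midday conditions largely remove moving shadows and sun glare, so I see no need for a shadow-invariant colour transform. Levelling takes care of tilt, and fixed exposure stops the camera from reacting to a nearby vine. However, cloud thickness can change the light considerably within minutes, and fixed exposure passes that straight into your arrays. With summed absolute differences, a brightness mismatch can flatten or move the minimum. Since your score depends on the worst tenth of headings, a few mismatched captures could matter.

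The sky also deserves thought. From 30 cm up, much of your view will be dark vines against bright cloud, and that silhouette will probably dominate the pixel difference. Would that dominance help or hurt? Nearby vines cut the largest shapes out of the sky and also move furthest across the image as you step sideways. The pixel matcher therefore risks aligning the least stable landmarks. Your other methods already map smooth cloud to roughly zero, so they might win through that alone. Rescaling the whole panorama would not fix this, because the skyline would remain just as strong relative to everything else.

Give the pixels the same advantage directly. Take floating point greyscale, identify the cloud by its brightness, and replace it with zero in stored and test views before reducing the resolution. Keep the grey values of vines and soil, so that this remains an intensity method. It also removes the region where changing light causes the largest absolute differences.

Look over the masks to make sure that they select only sky, and run raw greyscale as a secondary condition to show what masking contributes. Judge Haar and Canny against the masked arrays, and credit them only with whatever advantage remains.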